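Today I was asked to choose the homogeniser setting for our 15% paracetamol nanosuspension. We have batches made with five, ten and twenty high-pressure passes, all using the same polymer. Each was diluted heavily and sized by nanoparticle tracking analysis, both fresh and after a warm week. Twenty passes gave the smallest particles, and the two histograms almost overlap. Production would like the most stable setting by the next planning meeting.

Most people would overlay the histograms and pick twenty passes. But tracking follows nanoparticles in a tiny, diluted volume, so rare needles could settle or never enter view. Paracetamol is appreciably water-soluble, and its finest particles dissolve most readily to feed larger crystals, especially when warm. Twenty passes could be the worst choice.

I need microscopy before I rank anything. I will examine fresh, redispersed, undiluted samples at 200× and 500×, photographing a fixed number of fields before the slides can dry. Batches with needles longer than 2 µm are initial failures and leave the storage analysis. I will seal the others, hold them for ten days at room temperature and 40 °C, and look again. For sizing, I will dilute with drug-saturated solution filtered at 0.1 µm.

Needles disqualify a batch whatever its histogram shows. I will confirm a clean setting on independent preparations in the final vehicle, or try fewer passes and more polymer if all fail. I have no established safe size for this drug, and passing will not establish shelf life.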